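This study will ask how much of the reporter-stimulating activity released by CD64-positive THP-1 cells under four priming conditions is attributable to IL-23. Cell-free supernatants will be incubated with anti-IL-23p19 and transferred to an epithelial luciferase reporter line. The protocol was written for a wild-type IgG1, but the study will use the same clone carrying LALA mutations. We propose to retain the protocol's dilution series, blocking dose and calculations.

Basis for the analysis. A change of Fc would call for a separate evaluation if the antibody shared a well with the THP-1 cells. Under those conditions, an anti-IL-23 IgG1 that can bind Fcγ receptors is around 5 to 20 times as potent as its LALA equivalent, and we would titrate both with and without producers. In this design, however, the antibody meets only harvested supernatant and reporters. The formats have similar potency against premixed IL-23, so the existing concentrations apply.

Plate layout. Each plate will carry supernatants from all four priming conditions. Each supernatant will be tested without antibody, with an isotype control and with the LALA dilution series, which includes the standard blocking dose. Background wells will receive unconditioned medium with the corresponding stimulants. Premixing and reading times will be held constant.

Normalization. We will average technical replicates and subtract the appropriate background. Percent inhibition will be calculated as 100 × (1 − signal with anti-IL-23 / signal with isotype control). Antibody-free wells will show whether the isotype control itself alters the response.

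Curve fitting. We will fit a four-parameter logistic curve to inhibition against log concentration. As in any run, the unblocked signal must lie within the reporter's working range, and the blocking dose must fall on the plateau of inhibition. Supernatants too concentrated to meet these criteria will be diluted and retested.

Primary comparison. The outcome will be percent inhibition at the blocking dose. Independent THP-1 cultures will be the units of replication. We will compare priming conditions with culture batch as a blocking factor and report differences with 95% confidence intervals.

Treatment of the substitution. The methods will identify the antibody as the LALA variant. We will apply no potency correction, add no co-culture arm and proceed at the doses already specified.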